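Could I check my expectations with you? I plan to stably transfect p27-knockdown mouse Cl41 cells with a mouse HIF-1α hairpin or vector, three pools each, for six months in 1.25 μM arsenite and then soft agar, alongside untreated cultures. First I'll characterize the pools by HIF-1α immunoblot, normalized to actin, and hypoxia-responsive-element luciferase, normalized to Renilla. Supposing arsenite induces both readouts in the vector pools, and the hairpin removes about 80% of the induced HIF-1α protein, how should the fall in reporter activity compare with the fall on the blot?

The obvious expectation is that the reporter follows the protein down. HIF-1α is the limiting subunit of the complex that binds those elements, so removing about 80% of the induced protein should remove most of the induced luciferase.

What could undo that? HIF-2α binds the same elements, so I wonder whether the hairpin might shift it too. To silence it directly, the hairpin would need a close match in the HIF-2α transcript, or a chance seed match with an unusually strong effect. The two mRNAs differ enough that an ordinary HIF-1α hairpin distinguishes them. A compensatory rise is possible, but to cancel your knockdown, HIF-2α would have to take over most of the reporter's drive. In epidermal cells like Cl41, I'd expect HIF-1α to dominate, and nothing you describe suggests otherwise. A modest shift would nudge the percentage without changing the picture.

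So the straightforward expectation holds. Reporter induction should fall substantially in all three hairpin pools, by about as much as the protein or somewhat less, perhaps 60–80% as a rough guess. Compare the arsenite-induced increments, subtracting each pool's untreated value, because basal promoter activity makes the fall in total luciferase look smaller. For example, if vector pools rise from 1 to 5 units, a proportional response would take hairpin pools from 1 to 1.8. That is an 80% loss of induction, but only a 64% loss of total signal.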